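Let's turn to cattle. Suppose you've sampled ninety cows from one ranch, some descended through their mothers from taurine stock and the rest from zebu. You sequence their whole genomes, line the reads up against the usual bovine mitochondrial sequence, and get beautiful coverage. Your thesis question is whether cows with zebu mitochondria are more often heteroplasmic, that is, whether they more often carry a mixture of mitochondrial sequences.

I'd bet on the zebu group scoring higher even if the biology is identical. Why? Your reference is taurine, and aligning across a deep maternal split can manufacture mixed sites. You can demand high mapping quality and a fifteen percent minor allele, with all that coverage, and still be fooled.

So draw a tree from the coding regions and sort your cows by lineage. Then align again, zebu mitochondria to a sound, complete zebu reference and taurine to taurine, keeping the settings the same. Until you've done that, don't tally anything, don't discard a cow, and don't run your test.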